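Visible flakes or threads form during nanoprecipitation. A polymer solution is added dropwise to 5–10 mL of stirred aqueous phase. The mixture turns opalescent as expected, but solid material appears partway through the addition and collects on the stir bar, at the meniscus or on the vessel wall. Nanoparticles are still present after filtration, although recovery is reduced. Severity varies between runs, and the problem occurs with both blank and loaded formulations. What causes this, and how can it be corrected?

The usual cause is polymer solution arriving faster than it can disperse, so that concentrated patches form skins or threads. Drops landing on the wall or an exposed stir bar do the same, which would explain the variation between runs. Deliver through a fine needle at about 0.5 mL/min into moving liquid, midway between the centre and the wall. Stir at roughly 600 to 800 rpm without drawing in air, and keep the tip clear of splashes. Clamp it at a fixed height, trying about 3 cm above the liquid. With brisk stirring, a short fall can speed mixing, probably by carrying drops below the surface. This may not hold for every vessel and solvent, so compare with a lower tip at your chosen speed.

If solids persist, the polymer may be too concentrated or incompletely dissolved. Halve the concentration, aiming for 2 to 5 mg/mL, and make sure the solution is clear and free of gel specks.

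Solids that always begin at about the same added volume suggest that accumulating solvent is making the particles sticky. Reduce the organic to aqueous ratio to 1:10, use water in place of saline buffer, and add a stabiliser such as 0.5% poloxamer 188 or PVA if needed.

Watching one blank run against a dark background helps separate these causes. Threads where the drops land indicate mixing or concentration, while flakes appearing throughout indicate aggregation. Judge the fix by recovery as well as size, since a filtered sample can look excellent by DLS despite heavy losses.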